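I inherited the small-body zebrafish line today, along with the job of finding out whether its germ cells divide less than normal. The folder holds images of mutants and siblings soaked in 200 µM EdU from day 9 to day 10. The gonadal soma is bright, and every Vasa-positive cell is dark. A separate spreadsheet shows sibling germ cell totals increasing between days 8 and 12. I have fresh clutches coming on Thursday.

My first impulse is to write "quiescent," but resting cells would not fill that spreadsheet with rising totals. The EdU has missed them. Bright soma tells me nothing about whether germ cells incorporate it. This apparently does not happen in every lab, so I will verify the mismatch in Thursday's wild types.

I need something that bypasses uptake, which points to phospho-histone H3 with Vasa. Will there be enough positives? There should be, provided I use an HRP secondary with tyramide and count signal filling the nucleus, including prophase. I can expect very roughly half of wild-type germ cells at day 10, but far fewer at day 8, so sloppy staging could manufacture a phenotype.

I will settle digestion, antibody and tyramide conditions against a no-primary control, then image whole gonads at 5 µm spacing or finer. Each gets a score of 100 × positive germ cells / total germ cells. That is only a relative index, since G2 cells might stain.

I will also run TUNEL and count on days 8, 10, 12 and 14, allowing about two days for totals to reflect any difference.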